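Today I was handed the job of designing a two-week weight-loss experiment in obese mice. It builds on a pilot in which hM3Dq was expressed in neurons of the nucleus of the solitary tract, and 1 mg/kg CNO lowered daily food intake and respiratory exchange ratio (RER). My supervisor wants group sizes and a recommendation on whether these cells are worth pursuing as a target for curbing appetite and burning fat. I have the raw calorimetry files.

Both answers depend on what the pilot effect really was. That much CNO can push the targeted neurons into producing a torpor-like state, with little eating and a reliance on fat. If so, I would be sizing the experiment on an inflated effect and recommending metabolic shutdown as a therapy. Receptor-negative controls cannot rule this out. I need a dose that preserves metabolism first.

1. I will reopen the files and plot them by hour, because a short fall in expenditure can hide beneath a much longer RER response. With gases in ml/h, RER is VCO2/VO2, expenditure in kcal/h is (3.941 × VO2 + 1.106 × VCO2)/1000, and fat oxidation in mg/h is 1.67 × (VO2 − VCO2). A greater share of fat need not mean more fat burned.

2. I will give the obese mice three days to adjust to the cages, record three baseline days, and note the room temperature, since housing below thermoneutrality favours torpor.

3. I will compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg, recording intake and gas exchange throughout, and body temperature beforehand and at 2 and 24 hours.

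4. I will choose the lowest dose that reduces intake without lowering expenditure or temperature. This choice matters most. About 0.03 mg/kg is plausible, but it comes from one neuronal population in male mice at 22 °C and may not transfer.

5. At that dose, I will remove food an hour before a daytime injection and see whether RER drops below the vehicle plateau. Slower gastric emptying could still contribute.

6. I will test conditioned taste avoidance, because a warm mouse can still feel sick.

7. I will calculate group sizes from the effect and variability at the chosen dose, keeping higher doses separate.

If every effective dose suppresses metabolism, my recommendation will describe those effects together. For now, I can only say that 1 mg/kg reduced intake and RER, and that torpor-like suppression has not been excluded.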